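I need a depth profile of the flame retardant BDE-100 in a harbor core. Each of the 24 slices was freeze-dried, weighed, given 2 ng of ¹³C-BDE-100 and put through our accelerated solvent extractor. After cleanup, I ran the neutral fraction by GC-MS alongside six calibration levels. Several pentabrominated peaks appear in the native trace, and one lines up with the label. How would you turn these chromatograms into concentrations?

Use ordinary single-peak isotope dilution. Adding a neighboring peak is warranted for the hydroxylated compound 6'-OH-BDE 100, which, along with its label, partly becomes an earlier-eluting isomer seen by LC-MS/MS after this kind of extraction. You are measuring BDE-100 itself, a different compound, and pooling peaks would risk counting other congeners.

Take the peak aligned with the label and verify its qualifier ion ratio. Read the native-to-label amount ratio from your curve, multiply by 2 ng, and divide by the slice's dry mass. Review blanks and recoveries as you normally would.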